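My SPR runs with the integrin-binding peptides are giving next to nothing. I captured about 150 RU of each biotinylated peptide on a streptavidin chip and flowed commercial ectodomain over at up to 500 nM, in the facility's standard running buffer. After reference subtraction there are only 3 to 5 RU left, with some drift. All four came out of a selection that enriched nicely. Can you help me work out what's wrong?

Check the running buffer first. Integrins need divalent cations to bind, and standard SPR buffers usually have none or, like HBS-EP, contain 3 mM EDTA. Switch to EDTA-free HEPES or Tris saline at pH 7.4 with 1 mM MgCl2, 1 mM fresh MnCl2 and 0.005% Tween 20, for both samples and running buffer. Manganese favours the active conformation, but precipitates in phosphate.

Inject 100 and 500 nM integrin, ideally with a known ligand on one channel. Binding that appears with metal and disappears with EDTA confirms the diagnosis, and 10 to 20 mM EDTA often works for regeneration too.

If it stays flat, the control tells you where to look:

- If the known ligand also fails, suspect inactive ectodomain. Test it by ELISA against its natural ligand, or try another lot.
- If only your peptides fail, they may sit too close to streptavidin. Add a PEG spacer, starting with the end tethered during selection, and confirm any cyclisation by mass.
- If both raw channels show large responses, reference binding may be masking the signal. Block with biotin and add 0.1% BSA.

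You have plenty of peptide, since 150 RU could theoretically capture thousands of RU of integrin. For kinetics, drop to about 5 to 10 RU. As a fallback, test free, unlabelled peptides in a competition ELISA before dropping any, since a tag might interfere even at the end tethered during selection.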